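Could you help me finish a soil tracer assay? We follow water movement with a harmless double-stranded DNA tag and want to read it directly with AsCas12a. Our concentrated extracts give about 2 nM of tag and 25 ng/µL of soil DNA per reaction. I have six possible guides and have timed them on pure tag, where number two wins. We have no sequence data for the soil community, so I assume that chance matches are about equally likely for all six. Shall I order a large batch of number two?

Hold the order, because soil DNA may change the ranking. Cas12a lingers at sites combining a PAM with a seed match, and equally frequent sites can cost one guide far more time than another. Expect anything from a modest delay to a severalfold one.

First, tally the purines, G/C bases and uracils in each guide's first eight spacer bases beside the PAM. Your best prospects have at least five or so purines and little GC, which makes them adenine-rich. If number two is full of pyrimidines there, particularly uracil, it is at most risk.

Next, take the best three plus number two. Test 2 nM tag in triplicate, alone and with 25 ng/µL of well-cleaned DNA from untagged soil. After subtracting no-target controls, measure the time to half plateau. Dividing the soil half-time by the clean half-time shows each guide's robustness.

Finally, order the guide with the shortest half-time in soil DNA. The composition rule has exceptions and is not established for soil communities, so let this measurement decide.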